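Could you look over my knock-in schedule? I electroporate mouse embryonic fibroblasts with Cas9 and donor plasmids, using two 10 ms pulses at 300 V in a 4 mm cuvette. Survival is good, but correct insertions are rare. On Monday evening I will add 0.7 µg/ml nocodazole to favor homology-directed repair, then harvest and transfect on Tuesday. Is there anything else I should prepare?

Prepare a gentler program. Overnight nocodazole makes fibroblasts much more sensitive to pulses, so 300 V could kill most of yours. Arrest for 15 hours and start at 250 V, where most should survive.

Pretreatment adds little knock-in, so consider leaving the cultures untreated and putting 70 µg/ml nocodazole directly in the cuvette. Pulse as usual and plate into drug-free medium. Apparent knock-in may rise roughly fourfold.

This rests on one reporter line, and other labs' results are mixed. Check survival and knock-in against a matched DMSO control first.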